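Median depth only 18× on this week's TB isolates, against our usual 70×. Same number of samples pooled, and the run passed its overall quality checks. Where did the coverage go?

Most likely your reads went to non-TB DNA, which run quality checks won't flag. Compare reads per sample and percentage mapped to H37Rv with a good run.

- If read counts are normal but mapping is low, run Kraken2. Human or other bacterial DNA calls for re-extraction from a pure subculture.
- If counts are low, check total yield, undetermined reads and PhiX share. Correct the sample sheet and demultiplex again, or requantify and repool if loading was low or uneven.
- If both are normal, check duplicates and insert size. Low input or short fragments waste coverage, so remake those libraries with more good DNA.

Clean libraries can be resequenced and the reads merged. Meanwhile, hold susceptible calls, because 18× can miss minority resistance.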